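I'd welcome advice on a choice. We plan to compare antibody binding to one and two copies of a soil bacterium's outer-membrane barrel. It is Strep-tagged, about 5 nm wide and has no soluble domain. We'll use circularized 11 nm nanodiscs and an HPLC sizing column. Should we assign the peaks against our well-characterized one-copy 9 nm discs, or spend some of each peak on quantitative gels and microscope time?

Your first option assumes that things which travel together are alike inside. But transport reflects size and shape jointly, and quite different objects can arrive at the same place. Ribosome researchers face this when cold, prolonged vancomycin treatment yields a particle, possibly from lysed cells, that sediments with real assembly intermediates and invites a false diagnosis of blocked assembly.

For you, the familiar position is that of the 9 nm discs, and the unrecognized arrival could be a compact disc with two barrels. You would call it single, give the earlier peak two copies, and turn your binding comparison upside down.

Spend the material. A circularized belt can't expand, so a second barrel probably gets in at the expense of lipid. For one channel, two-copy 11 nm discs can run later than one-copy discs and together with one-copy 9 nm discs. I can only suspect the same of your protein, but two of them would overfill a round bilayer about 9 nm across.

Collect the peaks separately and count barrels in cryo-EM class averages from each. Run gels with known amounts of both barrel and scaffold, convert to moles, and double the barrel-to-scaffold ratio. Label the tubes when the two counts agree.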